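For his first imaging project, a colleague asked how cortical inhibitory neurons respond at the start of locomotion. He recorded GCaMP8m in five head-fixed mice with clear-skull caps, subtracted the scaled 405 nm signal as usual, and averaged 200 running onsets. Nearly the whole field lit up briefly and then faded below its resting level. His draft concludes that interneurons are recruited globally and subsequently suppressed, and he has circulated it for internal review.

The draft needs a calcium-insensitive control, because this same waveform can appear in clear-skull mice expressing only GFP. Changing absorption by blood can exaggerate recruitment and imitate suppression. Averaging does not help, since the artifact is locked to running, and the 405 nm subtraction may fail because violet light is absorbed and penetrates differently.

I recommend the following work.

1. Express GFP in the same interneurons, keeping the caps, optics and task unchanged.
2. Apply his exact analysis, including the subtraction, and compare regional ΔF/F at equivalent running speeds.
3. Inspect early and late GFP responses. If both are flat, his correction is reasonable. If he retunes it, he should validate it in other GFP mice.
4. Estimate indicator minus GFP, resampling mice first and onsets second, and retain only clear effects.
5. Consider glass windows, expecting them to remove most of the brief artifact while the fade survives.

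The warning rests on a single lab's controls, and some of his signal is probably real. For now, he should write that fluorescence rose and declined, and that the share due to interneurons is unresolved.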